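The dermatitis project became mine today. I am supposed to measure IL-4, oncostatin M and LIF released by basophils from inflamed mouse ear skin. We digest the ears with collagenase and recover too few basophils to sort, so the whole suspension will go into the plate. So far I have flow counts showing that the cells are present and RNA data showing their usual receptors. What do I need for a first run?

My main risk is mistaking an ineffective trigger for inactive cells. In digested mouse lung, anti-CD200R3 Ba13 can fail to elicit these cytokines despite Cd200r3 expression, whereas anti-FcεRIα MAR-1 elicits all three unprimed. Reports are inconsistent, and skin may differ, so I'll test each at 1 µg/mL against isotype, with MAR-1 as my reference. I'll sample at 3 hours, since lung cultures have more background and no LIF elevation at 24. Skin mast cells also carry FcεRIα, so I'll need a basophil-depleted control before attributing any signal.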